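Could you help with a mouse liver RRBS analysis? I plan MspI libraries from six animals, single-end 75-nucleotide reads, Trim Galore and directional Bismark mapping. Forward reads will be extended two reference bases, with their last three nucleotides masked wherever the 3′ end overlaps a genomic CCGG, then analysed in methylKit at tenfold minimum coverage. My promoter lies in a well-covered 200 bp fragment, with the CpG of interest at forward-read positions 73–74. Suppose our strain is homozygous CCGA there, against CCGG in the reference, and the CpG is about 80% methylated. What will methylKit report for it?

Let's draw the read. The reference CCGG occupies positions 72–75, with our CpG at 73–74. Our strain has CCGA, so MspI leaves it uncut and the 200 bp fragment survives. End repair touches only the fragment ends, so this cytosine is original, and bisulfite records its 80% methylation faithfully. One mismatch should not trouble Bismark.

Now we trim. The read ends in A, and Trim Galore by default treats even one terminal A as the start of the adapter. It removes position 75, and with --rrbs it removes two more bases, which are exactly our CpG.

Suppose we avoid that. The masking step consults the reference, sees CCGG at the read's end, and mistakes our genuine cytosine for an end-repair product. Whether the read is 74 or 75 bases long, its last three sequenced bases include position 73. Such coincidences should be rare across the genome, but here they affect essentially every forward read in all six homozygous mice.

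Can the other strand rescue us? Reverse reads start at the far end and cover roughly positions 126–200, so they never reach it.

We should therefore expect methylKit to report nothing for this CpG. It will fall below tenfold coverage and be absent, even though its neighbours are well covered. To recover roughly 80%, we should raise the adapter stringency to about three bases and mask against a strain-corrected reference, or exempt this site. Both changes are needed if we use --rrbs.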